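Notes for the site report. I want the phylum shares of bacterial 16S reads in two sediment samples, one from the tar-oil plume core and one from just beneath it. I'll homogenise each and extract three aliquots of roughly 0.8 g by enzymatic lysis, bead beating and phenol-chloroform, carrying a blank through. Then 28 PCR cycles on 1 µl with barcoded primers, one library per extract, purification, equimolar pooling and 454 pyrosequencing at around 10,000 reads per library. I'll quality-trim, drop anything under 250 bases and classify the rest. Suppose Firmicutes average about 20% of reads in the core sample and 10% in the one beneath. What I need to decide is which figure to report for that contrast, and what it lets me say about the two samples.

We can first ask whether chance could turn 10% into 20%. With 10,000 reads, the sampling error is roughly 0.3–0.4 percentage points, and only slightly more after trimming. PCR adds scatter, but an abundant phylum starts from many templates, so random effects largely average out. A ten-point swing would require very little amplifiable DNA, which would show up as disagreement among our three extracts or a strong blank.

Systematic recovery is a separate matter. Spores resist lysis and primers favour some sequences, so read shares need not equal cell shares. However, both samples receive the same thorough extraction and amplification, and our stated quantity is the share of reads, so the comparison holds.

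We should report that Firmicutes made up about 20% of bacterial 16S reads in the core sample and 10% beneath it, a difference of ten percentage points, or about twofold. We give each mean with the range of its three extracts. That lets us say Firmicutes are relatively better represented in this core sample. It does not establish twice as many cells per gram or a role in tar-oil degradation, and the aliquots describe these two samples without measuring variation across the plume.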